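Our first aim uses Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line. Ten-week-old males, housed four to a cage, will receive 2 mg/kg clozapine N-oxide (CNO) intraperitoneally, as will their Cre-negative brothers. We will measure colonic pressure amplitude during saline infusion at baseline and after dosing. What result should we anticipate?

Review: I paused over the use of a single gene to direct a stimulus throughout the body. Such a design can excite cells with unrelated, vital jobs, and it fails when the animal cannot tolerate that at a useful dose. Females of this cross develop dyspnea or die, probably through lung afferents. Neither reducing CNO nor giving it intrathecally has solved this, so they need expression confined to colonic afferents, with males as positive controls.

Your animals, however, are all male, and males of this cross tolerate 1–3 mg/kg intraperitoneally. The cross and dose can stand as written. Take the baseline, inject, and record again within one to two hours. Expect pressure amplitude to rise in the double-transgenic mice, with no comparable rise in their Cre-negative brothers.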